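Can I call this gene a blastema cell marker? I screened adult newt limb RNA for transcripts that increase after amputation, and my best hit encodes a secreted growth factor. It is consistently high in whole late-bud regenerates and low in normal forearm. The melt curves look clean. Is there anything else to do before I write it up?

Run your primers on whole blood first. Newt red cells keep their nuclei, express growth factors such as TGFβ1 and BMP2, and form clumps in the regenerate's vessels. Your hit could be reproducible simply because regenerates hold more of them. If blood amplifies, repeat on purified erythrocytes, omitting reverse transcriptase from a control to catch genomic DNA. Next, hybridize late-bud sections and look for labeled red cells within vessel walls. Meanwhile, write "enriched in whole regenerates" and list both possible sources. Not every lab sees this effect, so verify it in your material.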